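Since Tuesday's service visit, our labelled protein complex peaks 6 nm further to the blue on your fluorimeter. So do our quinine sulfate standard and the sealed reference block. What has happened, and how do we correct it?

The emission wavelength calibration has almost certainly shifted during the service. Three unrelated materials moving by the same 6 nm point to the instrument, so there's no reason to suspect your complex.

To confirm it, scan the Raman peak of pure water with 350 nm excitation and narrow slits. It should fall near 397 nm.

- If it reads about 391 nm, that supports a monochromator offset. Ask facility staff to have the engineer recalibrate against mercury lines at 404.7, 435.8 and 546.1 nm, and check excitation too.
- If it reads 397 nm, check whether the emission correction file was replaced or switched on or off. That can move broad peaks while barely affecting narrow ones. Restore the previous setting, or have the correction remeasured if the optics changed.

Afterwards, rerun the quinine and reference block with your original settings and check that both match their earlier spectra. Sending the engineer those before and after scans should help get this covered as part of the service.

Your data since Tuesday should be recoverable. If the offset is constant across your range, add 6 nm to the raw wavelength axis, reapply any spectral correction and record the adjustment. Until it's fixed, set the emission 6 nm below the wavelength you want. Repeat any critical single-wavelength readings, since those sampled a different part of the band.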